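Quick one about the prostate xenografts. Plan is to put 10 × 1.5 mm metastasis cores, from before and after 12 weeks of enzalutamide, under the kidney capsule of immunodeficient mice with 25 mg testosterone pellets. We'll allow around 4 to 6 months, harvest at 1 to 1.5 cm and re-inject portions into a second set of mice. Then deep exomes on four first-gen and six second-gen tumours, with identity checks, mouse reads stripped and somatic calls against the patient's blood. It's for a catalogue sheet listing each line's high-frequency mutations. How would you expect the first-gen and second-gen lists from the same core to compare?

Cutting the core and dividing the harvested tumour both sample a spatially mixed population. A local subclone can therefore be lost or become dominant. However, mutations acquired before the metastasis expanded are present in essentially every cancer cell, and these should make up most of a high-frequency list. Brief handling and re-injection are not appreciably mutagenic, and mutations arising during growth stay rare unless their clone takes over.

The testosterone pellet supports growth but also changes selection, particularly for cells adapted to enzalutamide, some of which may be disadvantaged by abundant androgen. With the same supplementation in both generations, much of that selection should occur during the first months of engraftment. It matters more for comparison with the patient than between passages.

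The immunodeficient host can also permit Epstein-Barr virus-transformed B cells from the core to grow. Such a lymphoma would pass a germline identity check, but it would affect only an occasional graft and be conspicuous by lacking the carcinoma's mutations. Histology or epithelial markers would settle it. Ordinary replacement of human stroma by mouse stroma is largely handled by read stripping, although losing residual human cells can slightly raise allele fractions.

The first- and second-generation lists from one core should be largely the same, with shared founding drivers and a few differences from subclone sampling or variants crossing the frequency cutoff. The sheet can list shared mutations as defining each line, with passage and allele fraction recorded for the exceptions.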